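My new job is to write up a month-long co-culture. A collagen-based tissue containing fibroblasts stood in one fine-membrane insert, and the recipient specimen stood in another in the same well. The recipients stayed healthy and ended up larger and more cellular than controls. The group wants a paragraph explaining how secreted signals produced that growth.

Such gains can arise from recipient growth, or from fibroblasts reaching the neighboring insert and depositing matrix, which is possible within about three weeks despite 0.4 µm membranes. Healthy specimens fit either explanation. The evidence is thin and varies between labs, so I must check our cultures. I will test the recipients, surface layers included, for a stable label or genetic marker unique to the source, using source tissue and unexposed recipients as controls. If I cannot verify separation, I will write that co-culture increased specimen size and contact was not excluded.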